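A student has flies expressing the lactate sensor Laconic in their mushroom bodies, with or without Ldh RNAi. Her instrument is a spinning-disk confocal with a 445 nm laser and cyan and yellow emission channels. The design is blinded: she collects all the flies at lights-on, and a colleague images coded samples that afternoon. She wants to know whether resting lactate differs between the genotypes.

The signal arises because lactate binding reduces Laconic's FRET, lowering YFP/CFP.

**Must the colleague image living brains?**
No. Relative differences survive brief cold fixation. Dissect in PBS, fix every brain equally in ice-cold 4% paraformaldehyde for 30 to 45 minutes, and image later.

**What would higher γ lobe YFP/CFP after knockdown mean?**
It would mean less lactate, suggesting that Ldh maintains these neurons' resting pool.

**How should she check her instrument?**
Published support is limited, so she should confirm that brains bathed in 40 mM lactate before fixation read lower than PBS controls.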